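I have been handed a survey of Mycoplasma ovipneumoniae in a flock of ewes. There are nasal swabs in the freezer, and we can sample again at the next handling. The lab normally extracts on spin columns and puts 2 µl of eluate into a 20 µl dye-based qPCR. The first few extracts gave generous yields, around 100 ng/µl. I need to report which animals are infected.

My instinct is to load undiluted DNA, since that delivers the most target. But nasal swabs are full of mucus, debris and host cells, and a column can leave enough inhibition to erase a signal. Tenfold dilution costs about 3.3 cycles, so it pays whenever it removes a longer delay. It could give me several times as many positives.

I will therefore run every extract both neat and at 1:10, especially the apparent negatives. Amplification with the correct melt peak in either well will count.

I will also measure DNA in the remaining extracts. I am already loading about 200 ng per reaction, which is a warning level. It is not a validated cutoff, and nobody has proved that the DNA itself is responsible.

Where both wells amplify, I will calculate ΔCq = diluted Cq − neat Cq. It should match the magnitude of my standard curve's slope, about 3.3, and anything clearly lower means inhibition. That calculation omits the worst extracts, so I will choose my working dilution by counting dilution-only against neat-only positives. For inhibited samples, the load will be the diluted estimate times ten, once a further dilution or a spike shows that this well is uninhibited.

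Even then, nasal swabs may miss most carriers. I can only report detectable shedding from them. At the next handling I want nasopharyngeal samples, which bring more target, less background DNA and less inhibition. That means passing a long swab ventromedially through one nostril, as deep as the distance to the eye's inner corner.

I will send a subset, negatives included, through conventional 16S or nested rpoB PCR and sequencing, since related mycoplasmas can also give bands.

The evidence behind this is thin, and our reagents may behave differently. If ΔCq sits near 3.3 and nothing is rescued, I will return to neat DNA.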